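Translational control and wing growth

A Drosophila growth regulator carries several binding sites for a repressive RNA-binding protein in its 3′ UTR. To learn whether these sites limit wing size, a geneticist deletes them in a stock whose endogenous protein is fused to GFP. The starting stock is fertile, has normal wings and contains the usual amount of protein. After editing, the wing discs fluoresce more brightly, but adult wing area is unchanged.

This result establishes repression but leaves its importance for growth unsettled. Wings respond to total activity, which is roughly protein abundance multiplied by activity per molecule. A tag can lower the second quantity while leaving enough function for ordinary development. Extra fusion protein may then stay below a threshold that the same amount of native protein would cross.

The remedy is to make the same precise deletion independently in untagged flies, retaining both unedited stocks as controls. Use the tagged pair to measure expression, dividing mutant by parental fluorescence after subtracting background from each and matching disc region and age. Use the untagged pair to decide whether wing area changes, and measure tagged wings alongside. Confirm by RT-qPCR that the deletion affects mRNA similarly in both pairs.

Similar derepression with a smaller wing effect in tagged flies points to interference. Comparing a direct target of the regulator in the two parents tests that explanation. How often tags conceal phenotypes is unknown. If a moderate allele behaves alike in both backgrounds, the tagged stock can serve for phenotyping too.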